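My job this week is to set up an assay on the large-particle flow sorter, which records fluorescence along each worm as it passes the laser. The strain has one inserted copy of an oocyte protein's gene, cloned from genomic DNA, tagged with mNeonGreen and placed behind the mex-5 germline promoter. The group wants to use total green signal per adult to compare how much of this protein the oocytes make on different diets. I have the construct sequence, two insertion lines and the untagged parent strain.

Total signal only reports on oocytes if no other tissue makes the tag. The promoter and the protein's reputation cannot guarantee that, because the native introns may carry enhancers. Germline-promoter constructs like this can be expressed in the intestine even at single copy, possibly through intronic GATA-factor sites. The sorter would add that signal to the gonad's, and a dietary effect on the gut could pass for one on oocytes.

First, I will list every native segment in the construct, including introns and untranslated regions.

Second, I will scan both intron strands for sites of tissue-defining factors, especially GATA factors. Chance gives about 2Lp matches, where L is total intron length and p is the match probability per position at that base composition. Hits only tell me where to look.

Third, I will write down oocytes as expected and intestine as a serious candidate. Nobody has established how often this happens or how strongly, so I need to measure it.

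Fourth comes the check that matters most. Gut and gonad overlap in a sorter profile, so I will image whole worms, including a long exposure. Gut granules autofluoresce, so for each diet I will subtract the mean intestinal intensity of age-matched untagged worms imaged identically. A remainder that stands out from control variation, is specific to the tag's channel and recurs in both lines is probably real. Subtracting untagged sorter readings would leave that real gut signal in my totals.

Fifth, if I find it, I will look for transgene RNA in the intestine to distinguish local expression from imported protein. Then I will compare a version with mutated sites or synthetic introns at the same locus. If the signal persists, I will examine the promoter, untranslated regions and insertion site.

Sixth, since this assay needs a single source tissue, I will consider rebuilding from cDNA with synthetic introns, and image that line too before sorting it.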